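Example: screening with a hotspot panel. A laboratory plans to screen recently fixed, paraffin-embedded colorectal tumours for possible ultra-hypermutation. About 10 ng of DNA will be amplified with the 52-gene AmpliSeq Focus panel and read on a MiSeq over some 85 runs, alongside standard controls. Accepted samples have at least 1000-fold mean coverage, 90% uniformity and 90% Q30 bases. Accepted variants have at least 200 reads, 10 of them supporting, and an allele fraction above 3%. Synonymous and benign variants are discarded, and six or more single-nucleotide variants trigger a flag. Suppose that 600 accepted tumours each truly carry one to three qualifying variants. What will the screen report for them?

If one of these tumours were wrongly flagged, it would have gained at least three to five false variants. Poor sequencing is an unlikely source. Q30 corresponds to one error per thousand bases, whereas a call needs ten matching reads and more than 3% of the total. Recurrent errors at difficult positions would also appear in your controls and across unrelated samples.

The step those checks cannot see comes before PCR. Fixation and storage can deaminate cytosine, and the resulting C-to-T changes are copied and read with excellent quality. However, 10 ng contains about 3,000 haploid genomes. Even if only roughly a tenth amplify, one damaged template contributes well under 1% of reads. Isolated lesions approach your threshold only when usable templates fall to a few dozen. That is mainly a problem of old or badly fixed blocks, and such depleted samples also tend to fail on yield or uniformity. It should be uncommon in your recent, accepted material.

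I expect the screen to report about one to three variants per tumour and leave all or nearly all 600 unflagged. If an occasional flag consists mostly of low-fraction C-to-T or G-to-A calls, confirm it from a fresh extraction.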